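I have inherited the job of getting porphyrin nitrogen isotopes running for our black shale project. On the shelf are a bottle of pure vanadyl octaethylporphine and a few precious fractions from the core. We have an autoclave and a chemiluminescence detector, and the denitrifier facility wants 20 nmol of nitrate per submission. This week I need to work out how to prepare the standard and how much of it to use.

Most people would reach for an ordinary total nitrogen reagent, expect a greasy residue to resist it, and compensate with UV or extra pigment. Before I accept that expectation, I should look at the hydroxide behind it. The discouraging yields are associated with less alkaline persulfate, and decomposition alone uses about two moles of base per mole of oxidant. That explanation is only suspected, but in 0.5 M NaOH this standard should convert almost fully with no irradiation.

So I will make 0.05 M recrystallized potassium persulfate in 0.5 M NaOH and dry just 5 nmol of pigment, a quarter of my nitrate target, in each combusted vial. Planning around 10% recovery would leave me with a tenfold excess. Each vial gets 1 mL, a tight cap and 55 minutes at 120°C. I will subtract the procedural blank and divide the nitrate by 20 nmol. If that fraction is low, I will check the base first.

I cannot assume the shale fractions behave like a pure compound. They will get six hours of UV in dichloromethane until my own splits show the same yield and δ15N without it.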